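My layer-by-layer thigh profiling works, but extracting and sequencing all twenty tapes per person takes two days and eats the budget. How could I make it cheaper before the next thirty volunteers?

Keep collecting all twenty tapes, but process only about five, such as 1, 3, 6, 10 and your deepest informative tape. That cuts extractions and libraries by three quarters, with closer spacing near the surface, where change is usually fastest. Freeze the others individually at −80 °C so you can fill gaps later.

First, subsample your existing profiles to those five depths and check that your conclusions survive, moving the picks if they miss a transition. On buttock skin, bacterial DNA can be undetectable by about 15 strips. That may not hold for your thigh tapes, so compare existing deep extracts with blanks by 16S qPCR and skip depths that match them.

If the deep tapes are only just above your blanks, pool adjacent tapes into four or five depth bands before extraction instead. You lose some resolution but gain DNA, provided the tapes don't stick together in the tube. Either way, keep a blank tape in every batch and multiplex all thirty volunteers on one run.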